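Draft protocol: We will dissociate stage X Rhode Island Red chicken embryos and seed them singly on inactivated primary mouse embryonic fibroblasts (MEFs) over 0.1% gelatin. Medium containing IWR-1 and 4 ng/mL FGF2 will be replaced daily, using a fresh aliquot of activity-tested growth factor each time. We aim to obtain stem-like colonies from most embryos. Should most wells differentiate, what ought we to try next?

Comments: Spent FGF2 would be most people's first suspect, but fresh, tested aliquots answer that. Notice instead that the protocol contains a living component adopted from work on other animals. Such components tend to be held constant during troubleshooting, and if one is unsuitable, adjusting the additives around it may achieve nothing.

That applies to your MEFs. In this medium they give colonies from only around one chicken embryo in ten, with either one WNT inhibitor or two. You could exhaust your eggs on dose changes and decide that the method is useless.

Mouse feeders differ sharply here, for reasons not established. The STO line supports most embryos, so change to it first, preferably before starting.

1. Inactivate STO with 10 µg/mL mitomycin C for two hours, wash, and freeze aliquots.
2. Plate them a day ahead, and test the batch with spare embryos.
3. Use XAV-939 together with IWR-1.
4. Hold FGF2 at 4 ng/mL, since 10 to 20 ng/mL impairs passaging.
5. Transfer colonies to fresh STO after two to three days, and plan for only several passages.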